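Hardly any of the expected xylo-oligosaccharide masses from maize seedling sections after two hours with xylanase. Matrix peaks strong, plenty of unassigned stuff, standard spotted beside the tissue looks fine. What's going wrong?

Most likely the section is too dry for the enzyme to work. Apply it in several damp passes, then incubate for two to four hours at 37 to 40 °C in a sealed, prewarmed box lined with wet paper.

Next is ion suppression, which a standard beside the tissue doesn't test. Wash sections before digestion in 70% and then 95% ethanol, about a minute each, and desalt the enzyme into 10 to 25 mM ammonium acetate, pH 5.5, since ammonium sulfate or glycerol can kill the signal. Inactive enzyme or poor access to heavily substituted xylan comes third, and calls for fresh enzyme, preferably GH10.

Before repeating anything, check those unassigned peaks for 132 Da spacing. Seedlings are rich in potassium, so your products may sit 16 Da above the sodium adducts, with further shifts of 42 per acetyl and 176 per feruloyl group. If 42 Da ladders dominate, adding acetylxylan esterase should collapse them onto the expected masses, and may uncover feruloylated peaks hidden under their isotopes.

Then, on one slide, spot your standard onto a treated section, and keep a 1 µL enzyme droplet wet on a washed one. Digest some wheat arabinoxylan in a tube alongside. A lost standard means suppression, a failed tube digest means bad enzyme or buffer, and if both pass, products in the droplet point to drying. If the tissue still yields nothing, digest alcohol-washed scrapings overnight to establish which masses it can release.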